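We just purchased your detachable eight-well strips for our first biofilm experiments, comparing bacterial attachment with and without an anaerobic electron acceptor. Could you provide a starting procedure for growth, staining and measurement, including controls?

A static crystal violet assay is a good starting point. Keep the strips in their frame and label each tab.

1. Dilute an overnight culture to OD600 0.05 in fresh medium, with or without acceptor. Try 10 mM nitrate or 20 mM fumarate, depending on your organism, with matching salt in the controls.
2. Add 150 µL per well, using four to six wells per condition. Include sterile blanks for both media and a known biofilm former. If a strain carries a plasmid, include its plasmid-free parent, since even an empty vector may shift the baseline.
3. Incubate covered and humidified at the usual growth temperature, using separate strips for 6, 24 and 48 hours. For strictly anoxic conditions, use prereduced medium and an anaerobic jar, remembering that nonfermenters will barely grow without an acceptor.
4. Read OD600, remove the liquid and rinse gently three times with 200 µL PBS.
5. Air-dry, then stain with 175 µL of 0.1% crystal violet for 15 minutes.
6. Rinse with water until it runs clear, and dry. Detach the strips, photograph them from the side and below, and score the waterline ring and bottom film separately.
7. Dissolve the stain in 200 µL of 30% acetic acid for 15 minutes. Read at 590 nm, diluting samples above about 2.

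Subtract the blanks and report staining alongside growth, since an acceptor may simply increase cell numbers. Repeat with three independent cultures. Whole-well readings usually suffice, but a heavy ring can hide a response on the oxygen-poor bottom, so check the photographs before concluding that there is no effect.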